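After polyethylenimine carries a gene editor into cultured cells, the edited fraction can begin to slip. The edit is harmless, but its carriers probably took up the most toxic reagent and are being overtaken.

Yeast edited with a plasmid bearing two identical GAL1 promoters shows something similar. Large colonies are frequently unedited, probably because recombination removed the machinery that slows growth. In both, multiplication favours cells outside the intended class.

**Exercise**

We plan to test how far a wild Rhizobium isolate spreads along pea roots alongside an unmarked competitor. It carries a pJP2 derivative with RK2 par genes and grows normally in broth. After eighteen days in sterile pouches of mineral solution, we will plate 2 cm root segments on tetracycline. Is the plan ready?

**Solution**

Detection requires an expendable addition to outlast many generations, giving cells without it time to accumulate. Plasmid-free rhizobia match the unedited cells, and growth down the root matches growth in the dish. Distant segments could be well colonised yet yield few colonies, so we would underestimate spread.

The plan needs a retention test. Despite par, some wild isolates readily lose pJP2 derivatives, and, unlike the yeast case, growth offers no dependable clue. Culture this isolate for about 20 generations without antibiotic, and grow it alone on roots for eighteen days. Plate both nonselectively and patch at least 100 colonies per sample onto tetracycline. If loss occurs, plate the mixed segments nonselectively too, and identify sensitive colonies by strain-specific PCR.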